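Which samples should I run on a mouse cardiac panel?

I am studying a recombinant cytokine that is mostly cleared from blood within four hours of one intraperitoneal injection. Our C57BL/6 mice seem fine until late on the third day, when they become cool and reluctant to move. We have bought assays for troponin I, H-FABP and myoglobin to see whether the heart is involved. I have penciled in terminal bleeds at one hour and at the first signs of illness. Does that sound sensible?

Your mice look well for nearly three days, and neither bleed covers the middle of that stretch. Damage can take hours to begin, and cells can keep leaking long after the cytokine has cleared. By the time signs appear, the markers may be normal although the heart has not recovered.

Move your bleeds to roughly 24 and 48 hours, and add 6–8 hours if you can afford it. At each time, bleed vehicle mice the same way, ideally avoiding heart puncture. Look for the markers to agree, with troponin deciding doubtful cases because skeletal muscle also supplies the other two.

Don't treat ordinary histology as a safety net. Both it and a day-one echocardiogram can look normal while troponin is high. Save some ventricle in glutaraldehyde for electron microscopy, including from mice euthanized when ill.

Labs get mixed results on duration, with troponin either fading after 36 hours or persisting at 48. Check the schedule with a small time course for your cytokine, and state the sampled hours beside any negative finding.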